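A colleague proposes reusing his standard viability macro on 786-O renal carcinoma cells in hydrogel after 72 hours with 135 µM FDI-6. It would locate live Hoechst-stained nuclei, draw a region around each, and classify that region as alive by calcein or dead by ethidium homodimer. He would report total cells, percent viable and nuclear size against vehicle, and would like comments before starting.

Every record this macro produces begins with a detected nucleus, and the other dyes are read only around it. Under the proposed conditions, about half of 786-O cells have no Hoechst-visible nucleus, although ethidium labels very few cells. The macro would classify the affected cells as neither alive nor dead, while splitting some fragmented nuclei into several cells.

Before running it, he should look at the channels together with transmitted light. The stain is 30 minutes of 2 µM calcein-AM and 4 µM ethidium homodimer-1, ending with 8 minutes of overlap with 5 µg/mL Hoechst 33342. About 100 cells per arm, followed from top to bottom, will show whether treated bodies lack signal at depths where vehicle nuclei are clear.

If so, I suggest trying calcein as the starting mask, with roundness limits removed and bodies seen only by ethidium or transmitted light added. That change has yet to prove itself on such cells, so it needs a blinded manual tally for comparison. Each DNA piece should be attached to its surrounding body.

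I recommend revising the macro before use and reporting nuclear size together with the fractions of cells whose nuclei are undetectable or fragmented.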